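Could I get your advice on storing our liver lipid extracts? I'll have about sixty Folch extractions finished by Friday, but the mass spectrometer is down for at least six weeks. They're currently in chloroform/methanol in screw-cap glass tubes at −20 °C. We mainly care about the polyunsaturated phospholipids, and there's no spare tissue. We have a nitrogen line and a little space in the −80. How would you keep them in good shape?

I'd keep them in solvent, under nitrogen, at −80 °C, where six weeks should be fine. Avoid storing dry films, which oxidise faster.

Remove any residual aqueous phase, evaporate under gentle nitrogen at no more than 30 °C, and immediately redissolve in about 1 mL of fresh 2:1 chloroform/methanol containing 0.01% BHT. Transfer to 2 mL amber glass vials with PTFE-lined caps, flush with nitrogen and seal. Sixty should fit in one box. If space runs out, −20 °C with BHT and nitrogen is a reasonable fallback.

Add internal standards now if you haven't, and store a blank and several pooled QC aliquots alongside. Mark the liquid levels to reveal evaporation, and let vials reach room temperature before opening so water doesn't condense inside.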